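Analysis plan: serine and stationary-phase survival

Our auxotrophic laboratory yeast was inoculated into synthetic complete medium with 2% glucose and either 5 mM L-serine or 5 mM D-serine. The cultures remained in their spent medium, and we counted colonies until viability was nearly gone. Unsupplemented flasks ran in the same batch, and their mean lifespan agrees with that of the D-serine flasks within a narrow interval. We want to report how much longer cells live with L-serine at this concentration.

We will use the ordinary comparison of L-serine with its D-serine control.

That comparison understates the total benefit when D-serine itself prolongs survival, as it can at about 10–30 mM in this medium. Our dose is 5 mM, where no such effect is expected, and the unsupplemented flasks confirm this for our strain and batch. D-serine is therefore a suitable baseline.

The analysis will proceed as follows.

1. Convert each colony count to viable cells per millilitre, using the dilution and the volume plated. Average duplicate plates from the same flask, because the independently inoculated flask is the unit of replication.

2. Divide each flask's values by its own count at the first stationary-phase sampling. Use the same starting day for every flask, and plot the surviving fraction against time.

3. Estimate each flask's mean lifespan as the area under its curve. For every pair of consecutive samplings, multiply the average of the two surviving fractions by the days between them, then add these products. Counting continued until almost no cells survived, so little area is missing from the tail.

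4. Average the flask estimates within each treatment. Calculate the gain in days as the L-serine mean minus the D-serine mean, and obtain a 95% Welch confidence interval from the flask values.

5. Divide the gain by the D-serine mean and multiply by 100 to express it as a percentage. Show the individual flasks in the figure, including the unsupplemented ones.

If the interval lies above zero, we will conclude that 5 mM L-serine extends lifespan and that the benefit is specific to the L-isomer under these conditions. If it includes zero, we will report the range of effects compatible with the data. The existing cultures are sufficient for this analysis, and the conclusion will name the strain, medium and dose.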